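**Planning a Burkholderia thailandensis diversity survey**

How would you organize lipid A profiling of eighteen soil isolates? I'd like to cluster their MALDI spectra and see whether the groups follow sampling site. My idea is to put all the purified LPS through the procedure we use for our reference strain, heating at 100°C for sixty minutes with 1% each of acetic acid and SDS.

Clustering straight away could group isolates by how well they hydrolyze, and you would mistake that for lipid A diversity. In B. pseudomallei, one strain can need four hours in 4% acetic acid and 4% SDS while others cleave routinely. Core polysaccharide differences may underlie this. I wouldn't assume B. thailandensis does the same, but checking costs little.

Put a little of each LPS through your procedure, including the reference. Silver-stain a gel with equal amounts of heated and unheated material, and look for disappearance of the ladder or rough LPS band.

For any that remain intact, double both reagents to 2% and collect hourly gel samples over four hours at 100°C. Move to 4% if that fails.

Confirm spectra from escalated isolates using independent preparations heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. Also compare your reference under ordinary and stronger conditions, since losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains could create false clusters.

Build the survey from each isolate's mildest gel-confirmed preparation.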